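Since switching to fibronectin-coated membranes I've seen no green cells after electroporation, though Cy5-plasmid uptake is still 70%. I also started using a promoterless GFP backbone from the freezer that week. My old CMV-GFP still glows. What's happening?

The promoterless backbone is almost certainly the explanation. Without a promoter, GFP gets little or no transcription, so dark cells are the expected result even with excellent delivery. The Cy5 signal reports where the DNA is, regardless of whether it can be expressed, and your old CMV-GFP still glowing fits that. The fibronectin probably just arrived in the same week.

If that CMV-GFP result was on the coated membranes, you already have the control you need and can keep the coating and pulse settings. If it was on uncoated ones, run both plasmids on fibronectin with the same cells and DNA amount, and look at 24 hours. Only if CMV-GFP also fails there would I suspect the coating, in which case reduce its concentration and check that the Cy5 is inside the cells rather than stuck to the surface.

For green cells, go back to CMV-GFP or clone a promoter such as CMV or EF1α into the new backbone. If you thought the freezer stock already had one inserted, check the map and sequence it, as you may have picked up the empty parent vector. Keep that tube, though, because it makes a useful negative control.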